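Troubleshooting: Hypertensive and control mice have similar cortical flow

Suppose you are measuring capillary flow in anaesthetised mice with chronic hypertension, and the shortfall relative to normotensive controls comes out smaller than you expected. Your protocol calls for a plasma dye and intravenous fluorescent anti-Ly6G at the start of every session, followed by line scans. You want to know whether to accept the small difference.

Examine the neutrophil label. In anaesthetised APP^NL-G-F amyloid mice, 0.1 mg/kg of intravenous anti-Ly6G elevates cerebral flow, with no elevation detected in wild-types, so uniform dosing can mask part of a deficit. That finding varies between labs and is not established for hypertension. To check, record baselines in hypertensive mice, inject antibody or equal-volume vehicle, and follow flow for your usual session. A steeper rise after antibody implicates the label. Present existing values as the deficit after anti-Ly6G, possibly an underestimate, and from now on do the line scans before labelling.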